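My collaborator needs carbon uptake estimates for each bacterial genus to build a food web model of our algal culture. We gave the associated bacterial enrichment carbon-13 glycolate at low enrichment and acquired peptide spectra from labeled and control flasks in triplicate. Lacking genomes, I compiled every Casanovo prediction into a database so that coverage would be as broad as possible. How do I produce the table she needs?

Rebuild that database with only the predictions above a score of 0.99, and do so before estimating any uptake. Your broad version probably contains slightly scrambled forms of real peptides with unchanged masses. These can take the top match from the authentic sequence without triggering false discovery control. In the model, that becomes a missing link or carbon flowing to the wrong genus. Removing suspicious rows cannot recover the displaced peptides, whereas removing their rivals in advance can leave you with more correct labeled identifications overall.

Search the entries uncleaved at a 1% false discovery rate. The best threshold varies with data and software, so try several, each with a new search. Settle on the one producing the most labeled peptides shared by at least two flasks and matching references from believable algal associates.

Then tabulate MetaProSIP incorporation values by lowest common ancestor, with leucine and isoleucine merged and at least three replicated peptides per genus. Tell your collaborator to treat undetected genera as unknown, since rare organisms can consume glycolate without appearing here.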